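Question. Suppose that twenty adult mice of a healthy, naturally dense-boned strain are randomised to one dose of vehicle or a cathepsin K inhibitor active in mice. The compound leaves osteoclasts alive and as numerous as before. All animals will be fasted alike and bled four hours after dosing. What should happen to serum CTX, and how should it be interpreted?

Model answer. Food intake alters CTX, but equal fasting removes that objection. Dense bones containing disabled osteoclasts also bring to mind osteopetrotic mutants, where a whole-body sum misrepresents the work of each cell. Their CTX can be high, probably because an enlarged bone surface supports many more osteoclasts, so they need a direct resorption assay.

That distortion requires one group to have accumulated more bone or more cells. These groups are randomised from one strain, osteoclast numbers are unchanged, and four hours is too short to build appreciable bone.

Since cathepsin K releases CTX from collagen, the treated mice should have lower values. Compare the groups directly, and read the fall as reduced collagen breakdown by osteoclasts.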